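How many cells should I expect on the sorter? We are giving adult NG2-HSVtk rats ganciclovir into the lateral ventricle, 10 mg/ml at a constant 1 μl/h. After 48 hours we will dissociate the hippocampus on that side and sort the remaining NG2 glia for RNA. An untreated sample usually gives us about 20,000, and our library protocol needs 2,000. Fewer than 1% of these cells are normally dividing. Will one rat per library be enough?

Best answer: Probably not, because you should expect over 99% of those cells to be gone.

Ganciclovir mainly kills dividing HSVtk cells, so the resting rate makes your plan look safe. However, NG2 glia divide when their neighbors die. With drug always present, the replacements die too, and this appears to draw in virtually the whole population within two days.

Your daily dose is 10 mg/ml × 1 μl/h × 24 = 240 μg. At that dose, multiply the control yield by about 0.15 for one day and by less than 0.01 for two. Assuming similar recovery, that means roughly 3,000 cells at 24 hours and fewer than 200 at 48.

Collect within the first day, and allow for pooling because early loss varies widely. Keep the hemispheres apart, since the infused side is depleted more. Pericytes and debris can also fill an NG2-only gate.

Results differ between labs, so count NG2/Olig2 double-positive cells in pilot sections before booking the sorter.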